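It is tempting to conclude that metals protect the enzyme SOD1 completely when it stops aggregating after copper and zinc are added back. That overlooks the cysteine oxidation that loading can cause, which possibly blocks aggregation itself.

Structural biologists face a related trap when a kinase phosphorylates a peptide fused to its binding partner. The connecting linker can settle into the binding site, probably because it also acquires a phosphate, and masquerade as the peptide. Both treatments can reach beyond their targets without making the result look wrong.

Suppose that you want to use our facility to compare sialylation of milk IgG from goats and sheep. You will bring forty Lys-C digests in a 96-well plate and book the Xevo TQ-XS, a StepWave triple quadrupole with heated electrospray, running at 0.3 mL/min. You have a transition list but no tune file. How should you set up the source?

Ionization is also a treatment, applied just before identification, and any susceptible bond that it breaks adds a counterfeit species at a real one's expense. Sialic acid is exposed here as the cysteines and linker are above, so both milks could appear undersialylated. Unlike those changes, this one follows chromatography, which lets you recognize its product by coelution with the parent.

On the related TQ-S, desolvation temperature, gas flow and, more modestly, capillary voltage can determine fragmentation while cone ramps stay flat. We suspect the same here, so please test it. Resolve the native smaller glycoform, then calculate F = D/(D + P) from the parent area P and coeluting desialylated area D. Vary the three settings factorially, starting near 400 °C, 400 L/h and 3 kV, seeking minimal F with sufficient signal. Screen cone and offset too. If your flow needs more gas, remeasure F after every increase.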